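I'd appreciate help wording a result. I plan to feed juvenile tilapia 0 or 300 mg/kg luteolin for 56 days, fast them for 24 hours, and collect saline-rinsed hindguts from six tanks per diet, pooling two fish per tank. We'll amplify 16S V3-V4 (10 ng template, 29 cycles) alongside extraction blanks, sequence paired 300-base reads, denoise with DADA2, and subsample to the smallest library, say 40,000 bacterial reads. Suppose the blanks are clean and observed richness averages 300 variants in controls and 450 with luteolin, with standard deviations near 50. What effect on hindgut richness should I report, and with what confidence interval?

Observed richness depends on sequencing depth, so it is worth asking whether 40,000 reads could miss enough variants to distort the comparison. At that depth, a variant making up 0.01% of the community is expected to yield about four reads, and one at 0.1% about forty. With only 300–450 variants detected, you have roughly 90–130 reads per variant on average. Some very rare ones will be missed, but both diets are subsampled equally, and undersampling usually trims more from the richer community, narrowing the gap. Depth is adequate for this comparison, and the clean blanks argue against reagent contamination supplying the extra variants.

The tank is the experimental unit, so each pooled pair of fish counts once, giving six replicates per diet. The difference is 450 − 300 = 150 variants. Its standard error is 50 × √(2/6), or about 29. With 10 degrees of freedom, the critical t value is 2.23, giving a margin of about 64 variants. The test statistic is about 5.2.

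Substituting your exact values when you have them, I would write: "After 56 days, dietary luteolin at 300 mg/kg increased observed hindgut bacterial richness from 300 ± 50 to 450 ± 50 amplicon sequence variants (mean ± SD, six tanks per diet, rarefied to 40,000 reads), an increase of 150 variants, or 50% (95% confidence interval for the difference, 86 to 214 variants; p < 0.001)."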